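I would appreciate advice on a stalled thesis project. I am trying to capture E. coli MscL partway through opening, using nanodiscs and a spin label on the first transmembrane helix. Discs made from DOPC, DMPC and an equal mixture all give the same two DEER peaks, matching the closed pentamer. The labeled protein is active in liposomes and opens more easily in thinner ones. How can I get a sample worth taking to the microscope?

Matching traces like yours arise when every lipid tested leaves the channel closed, with the two peaks reporting adjacent and nonadjacent subunits. Your series follows a thickness rule that holds in vesicles but can mislead inside a protein belt. There, the thicker, high-melting lipid DSPC can drive MscL into flatter, wider states, perhaps because underfilled discs are under tension. Nobody has established that mechanism, so let your spectra decide.

First, mix MscL, MSP1D1 and detergent-solubilized DSPC at 1:1:80 by moles. Give this 40 minutes on the bench, then strip the detergent with beads overnight at 4 °C. Staying well under the 55 °C transition is deliberate. Simply chilling DMPC will not substitute.

Next, repeat DEER. Normalize the measured distribution P and simulated closed distribution Q to sum to one. Compute their overlap, Σ√(PQ), and earth mover's distance, Σ|F_P − F_Q|Δr, with F the cumulative distribution and Δr the bin width.

Finally, freeze grids once repeat preparations show less overlap and greater distance than your DOPC discs. Budget for a large, heterogeneous dataset.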